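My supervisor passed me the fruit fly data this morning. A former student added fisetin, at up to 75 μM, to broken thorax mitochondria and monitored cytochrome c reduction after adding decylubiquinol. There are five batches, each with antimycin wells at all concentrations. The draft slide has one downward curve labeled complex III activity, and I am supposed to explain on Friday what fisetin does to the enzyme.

First I'll redraw that slide with the total and antimycin-resistant rates beside their difference, all in nmol/min/mg. Fisetin is redox-active, so it might accelerate the blocked wells while leaving the total untouched. Subtracting would then give a downward curve even with equal fisetin in both wells. I'll compare each batch with its vehicle and put confidence intervals on the changes. Did the total sink, did the background climb, or both? If only the background moved, I can't claim inhibition on Friday. A noisy total won't count as a steady one.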